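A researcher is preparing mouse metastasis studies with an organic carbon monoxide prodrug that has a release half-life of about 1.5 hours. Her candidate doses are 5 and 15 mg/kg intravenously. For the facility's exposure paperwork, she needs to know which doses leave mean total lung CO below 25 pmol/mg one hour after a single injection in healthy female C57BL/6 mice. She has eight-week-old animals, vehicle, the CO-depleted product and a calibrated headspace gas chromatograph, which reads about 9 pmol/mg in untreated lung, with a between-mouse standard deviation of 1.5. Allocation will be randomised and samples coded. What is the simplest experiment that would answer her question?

The question concerns a group mean at one time, so it needs neither a time course nor tumour-bearing animals. The limit lies 16 pmol/mg above baseline. With a standard deviation of 1.5, five mice give a 95% confidence interval of about plus or minus 2, which remains useful even if dosing doubles the scatter. The CO-depleted product would help attribute a biological effect to CO, but adds nothing to this threshold measurement.

Next consider where the released gas goes. Much will bind haemoglobin and some will be exhaled, so dose alone cannot predict the result. Because the paperwork asks for total lung CO, blood within the tissue belongs in the measurement, and the lungs should be handled like those that gave the baseline of 9.

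The remaining issue is unreacted prodrug. After one hour, a 1.5-hour half-life leaves about 63% intact, before allowing for clearance. Any in the lung may keep releasing CO during preparation and headspace incubation, and the instrument will count it as already present. Assuming a molecular weight near 500 and even distribution, 15 mg/kg corresponds to 30 pmol/mg, with up to 19 still unreleased. That could carry a reading across the limit. However, this error only adds CO, so a result below 25 remains a valid pass, while a result above it may be an overestimate.

She should therefore randomise fifteen mice to vehicle, 5 or 15 mg/kg, collect lungs at exactly one hour, and process the coded samples cold, promptly and identically in sealed vials. A dose qualifies if the upper confidence bound of its mean is below 25, and she can be confident in any such pass. The one precaution applies only if a dose misses: before reporting a true exceedance, she should spike untreated lung homogenate with prodrug and run the same workup to see whether it generates CO. If it does, that dose should be recorded as not shown to comply.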